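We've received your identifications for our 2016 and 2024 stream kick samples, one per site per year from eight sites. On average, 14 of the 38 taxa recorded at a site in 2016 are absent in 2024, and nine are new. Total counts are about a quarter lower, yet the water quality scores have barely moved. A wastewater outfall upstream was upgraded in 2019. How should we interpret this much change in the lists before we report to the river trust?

Much of that turnover is probably sampling. A single kick sample misses many scarce taxa, so even same-day replicates can differ substantially, and smaller catches shorten lists further. Scores based on average sensitivity can stay steady because similarly sensitive taxa replace each other.

Before reporting, I'd check these in order:

1. Confirm that season, effort, subsampling and identification level match, and reconcile names. Merge taxa to a common level where needed.
2. Look at the counts of lost and gained taxa. Ones and twos mean little, whereas a formerly common taxon missing from several sites deserves attention.
3. Pool each site's two samples and randomly reallocate individuals 1,000 times, keeping the original totals. Turnover within that range is compatible with chance. Modest excesses may just reflect patchiness.
4. Look for a consistent direction. Fewer worms, midges and Asellus with more mayflies and stoneflies, especially near the outfall, would fit recovery and could explain the lower counts.

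Agency monitoring data could help fill the intervening years. If doubt remains, three replicate kicks at a few sites would measure your sampling noise.

Unless those checks show a pattern, I'd tell the trust: "Water quality scores were similar in both years. Taxon lists and counts differed, but single samples vary considerably, and these surveys cannot establish local losses or an effect of the upgrade."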